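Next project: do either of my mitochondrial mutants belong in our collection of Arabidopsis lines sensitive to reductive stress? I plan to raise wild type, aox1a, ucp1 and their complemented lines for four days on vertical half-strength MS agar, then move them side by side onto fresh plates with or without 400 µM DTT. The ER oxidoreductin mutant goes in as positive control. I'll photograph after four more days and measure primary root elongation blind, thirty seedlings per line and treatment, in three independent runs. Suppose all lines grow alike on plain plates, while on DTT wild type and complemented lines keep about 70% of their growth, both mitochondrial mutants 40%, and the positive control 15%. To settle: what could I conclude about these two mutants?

The comparison that matters is each line's growth on DTT relative to its own growth without it. Equal growth on plain plates argues against general weakness, transfer at four days removes germination effects, and complementation ties each defect to the intended gene.

One could ask whether the mutants respond to DTT's carbon skeleton or its oxidised ring instead of its thiols. For that to explain the result, a small polyol or fairly unreactive cyclic disulfide would need to be selectively toxic to two different mutants at no more than 400 µM. That is osmotically trivial, and there is no good reason to expect such toxicity, whereas disulfide reduction is well established at this dose. The strong response of the oxidoreductin mutant also fits a thiol challenge. Oxidised DTT would be an optional refinement for later mechanistic work.

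DTT also oxidises in agar, so the dose will decline and some peroxide may form. However, side-by-side lines share the same exposure, the plates are fresh, and your positive control indicates an effective reducing dose. Slowly formed peroxide is unlikely to dominate the response.

With those results, both mutants belong in the collection. Keeping 40% of growth against 70%, with rescue by complementation, shows that AOX1a and UCP1 each contribute to root tolerance of DTT-induced reductive stress. Record them as hypersensitive at 400 µM DTT, less severely than the oxidoreductin mutant. How they protect the root, including whether mitochondria dispose of the excess electrons, remains a separate question.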